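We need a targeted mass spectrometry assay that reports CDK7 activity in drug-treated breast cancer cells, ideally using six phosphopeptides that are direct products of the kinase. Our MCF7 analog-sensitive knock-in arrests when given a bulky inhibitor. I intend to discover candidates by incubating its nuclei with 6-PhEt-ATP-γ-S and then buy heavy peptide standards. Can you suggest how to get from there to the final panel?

Strengthen the discovery step before buying standards. Cells can arrest perfectly well while their nuclei label too poorly to reveal your best markers.

First, put a tagged analog-sensitive CDK7 construct into the knock-in. Establish by immunoblot that expression increases, and by immunoprecipitation that it assembles with cyclin H and MAT1.

Next, incubate duplicate nuclear preparations, about 1 mg of protein apiece, with 100 µM analog and 0.5 mM MnCl₂ for two hours at 30°C, without competing nucleotides. Run unedited nuclei with analog and construct-bearing nuclei with ATP alongside.

Blot aliquots for thiophosphate ester after p-nitrobenzyl mesylate treatment, including the knock-in alone. Added kinase can multiply the yield, but little is known about how widely that holds. Strong specific labeling and recovery of known substrates without it would make it unnecessary.

Shortlist sites common to both duplicates and missing from both controls. Then measure them in inhibitor-treated cells with normal CDK7 levels, since some may be overexpression artifacts. Order standards for six that drop reproducibly, are readily detected and are phosphorylated by purified CDK7 complex.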